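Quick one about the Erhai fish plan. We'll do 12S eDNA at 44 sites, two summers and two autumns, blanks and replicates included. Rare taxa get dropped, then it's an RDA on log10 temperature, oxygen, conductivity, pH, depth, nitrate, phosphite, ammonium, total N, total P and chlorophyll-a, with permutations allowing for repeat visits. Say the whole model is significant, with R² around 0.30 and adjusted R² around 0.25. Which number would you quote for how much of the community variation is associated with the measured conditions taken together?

Raw R² in an RDA rises with every predictor, even an irrelevant one. With 44 sites visited four times, there are 176 site visits, assuming replicates are pooled. Eleven unrelated predictors would account for roughly 11/175, or 6%, of the variation by chance. The adjustment gives 1 − 0.70 × 175/164, or about 0.25, matching the supposed result.

Repeat visits could make that correction too small, because restricted permutations protect the significance test without altering the adjustment formula. For most of the association to disappear, however, the four visits would have to be near copies of each other in both fish composition and conditions. Depth is largely fixed, but temperature, oxygen, nutrients, chlorophyll and eDNA composition all change between seasons and years. Some optimism may remain, but it is unlikely to overturn the result as a description of these samples, and it gives no reason to prefer raw R².

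The predictors will also be correlated, particularly the nutrients and chlorophyll, and some will track season or position in the lake. That makes it difficult to assign effects to individual variables or infer causes. It does not undermine their joint association, since the model counts shared variation only once.

The number to quote is the adjusted R², about 0.25. Suitable wording would be: “Together, the measured environmental variables were associated with about 25% of the variation in fish eDNA community composition, after exclusion of rare taxa (RDA, adjusted R² = 0.25; unadjusted R² = 0.30).” The P value from the restricted permutations should accompany it.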